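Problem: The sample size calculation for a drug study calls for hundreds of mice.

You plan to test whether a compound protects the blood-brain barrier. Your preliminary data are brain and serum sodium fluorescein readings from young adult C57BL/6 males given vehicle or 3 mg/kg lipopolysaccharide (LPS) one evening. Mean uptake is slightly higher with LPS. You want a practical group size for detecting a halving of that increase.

Change the induction to two 2 mg/kg injections on consecutive evenings, then recalculate. Your estimate is huge because a lone 3 mg/kg dose leaves almost no leak for a drug to prevent. Going up to 5 mg/kg is a poor remedy, since animals can start dying as leak emerges. The paired lower doses usually open the barrier and rarely kill.

1. House the mice with 12 hours of light and 12 of darkness. Constant darkness weakens the response, as does morning dosing.
2. Prepare a single lot of E. coli O55:B5 LPS at 0.5 mg/mL in PBS. Thaw no aliquot more than twice.
3. One hour after lights-off, under red light, inject 2 mg/kg intraperitoneally. Controls receive PBS.
4. Repeat 24 hours later, using the first day's weights. Track weight and humane endpoints throughout.
5. After another 24 hours, give 100 µL of 100 mg/mL sodium fluorescein subcutaneously. Wait 45 minutes, anesthetize, collect serum, perfuse with cold heparinized PBS, and dissect.
6. Weigh and homogenize each brain region. Separately mix tissue supernatant and 1:200 serum with equal volumes of 2% trichloroacetic acid. Refrigerate overnight, centrifuge, dilute 1:1 in borate buffer, and read against standards.
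7. Correct for dilutions. Divide fluorescein per gram of tissue by fluorescein per microliter of serum to obtain uptake in µL/g.

Support for this regimen is thin and findings elsewhere are mixed, so begin with a small cohort. Confirm survival and separation from time-matched controls, then base your power calculation on half the observed increase and a cautious estimate of its variability.

If uptake stays low, inspect lighting, injection times and LPS handling before adding more LPS. Raised cortical Nos2 and Tnfa expression supports ongoing inflammation. Evans blue and 3–70 kDa dextrans are unsuitable checks because they are not expected to cross. Pilot afresh for females or for other ages, strains or serotypes.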